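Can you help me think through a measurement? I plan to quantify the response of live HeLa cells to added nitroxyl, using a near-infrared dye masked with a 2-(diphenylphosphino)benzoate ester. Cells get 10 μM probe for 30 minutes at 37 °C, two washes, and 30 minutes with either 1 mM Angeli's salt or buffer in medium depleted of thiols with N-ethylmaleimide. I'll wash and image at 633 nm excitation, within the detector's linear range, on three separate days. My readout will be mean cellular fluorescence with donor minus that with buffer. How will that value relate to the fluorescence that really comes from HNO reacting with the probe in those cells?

Your difference should closely match the fluorescence produced by the added HNO reacting with the probe, within ordinary cell-to-cell and day-to-day scatter.

The selectivity comes from the unmasking chemistry. HNO reacts with the phosphine to form an aza-ylide, which attacks the neighbouring ester and releases the dye. You might wonder whether glutathione or ascorbate could also do this, since cells hold plenty of reductant. However, the phosphine is already reduced, and neither compound can form that ylide. Any slow ester cleavage by thiols or esterases also occurs in the buffer-treated cells over the same period, so it subtracts out along with autofluorescence. To inflate your value, that cleavage would have to speed up substantially with donor, whereas HNO tends to consume thiols.

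Angeli's salt decomposes with a half-life of a few minutes at 37 °C, so 30 minutes covers essentially all the release, and its nitrite by-product does not unmask the probe at neutral pH. Keep the imaging settings identical, calculate the difference for each day, and report the mean and spread of those three values.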